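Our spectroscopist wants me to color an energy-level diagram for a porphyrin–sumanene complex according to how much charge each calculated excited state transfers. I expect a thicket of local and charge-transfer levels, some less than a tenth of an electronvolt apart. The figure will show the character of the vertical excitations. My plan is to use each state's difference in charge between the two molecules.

Would these tight spacings force me to treat the states together? If I were extracting recombination couplings, I would check two-state against multistate fragment charge difference, as they can disagree enormously, with some labs seeing more of a difference than others. This figure, however, involves no couplings. It describes the adiabatic states themselves, and whatever mixing they contain already shows in their individual charge differences. I'll read those values one at a time and shade each level from blue for local, near 0, to red for charge transfer, near ±2.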